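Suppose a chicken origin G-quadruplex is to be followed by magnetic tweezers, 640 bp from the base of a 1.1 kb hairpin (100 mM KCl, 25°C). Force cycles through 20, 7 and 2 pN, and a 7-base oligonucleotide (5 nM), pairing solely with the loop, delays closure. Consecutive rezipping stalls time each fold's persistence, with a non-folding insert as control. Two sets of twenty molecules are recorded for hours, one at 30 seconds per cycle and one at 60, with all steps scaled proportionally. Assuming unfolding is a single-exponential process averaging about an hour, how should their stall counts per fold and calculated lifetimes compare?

If I imagine getting the wrong lifetime despite a clean non-folding control, I have to look at how stalls are joined into runs, because that control only shows that stalls require the motif. It cannot tell me whether one run equals one fold.

A surviving fold could go unseen if the oligonucleotide held the loop open throughout the 7 pN step. That would split runs, especially with the shorter cycle, and even one miss per hundred cycles would matter if every gap counted as unfolding. However, a 7-mer should usually leave quickly relative to a hold of several seconds, and such cycles are recognisable because the hairpin stays fully open. I'd treat them as unobserved. Failure of the oligonucleotide to bind is harmless, since the fork still meets an existing quadruplex. Conversely, unfolding and refolding between observations could merge runs, but a large bias would require refolding in a substantial fraction of cycles, which would be evident from very short gaps between runs.

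I also wonder whether cycling itself destroys the fold. Proportional scaling keeps the fraction of time at each force identical, so force-dependent unfolding contributes equally in both sets. Only a hazard attached to each fork passage would differ, and it would need to approach roughly 1% per cycle to rival the stated rate. Nothing here suggests that, and comparing the two periods tests it directly.

I therefore expect about 120 consecutive stalls per fold at 30 seconds per cycle and about 60 at 60 seconds. Multiplying each count by its cycle time gives the same mean lifetime of about an hour, with a sampling error from the cycle length of only a percent or two. Individual folds will vary widely, as exponential lifetimes do, and I'd treat those still present when recording ends as censored observations.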